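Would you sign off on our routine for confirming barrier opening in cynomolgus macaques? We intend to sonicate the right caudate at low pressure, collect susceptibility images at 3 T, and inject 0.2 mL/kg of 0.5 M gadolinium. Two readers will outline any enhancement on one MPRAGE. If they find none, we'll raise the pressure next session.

Your routine treats seeing nothing on a high-contrast image as evidence that nothing happened. Small signal changes are easily lost among large anatomical ones, however many people look. Faintly enhancing caudate can blend into its surroundings on MPRAGE, so you might raise a pressure that already works and risk injury. Moving to FLASH would quiet the anatomy but leave bright vessels to imitate leaks.

Before starting, put MPRAGE ahead of the injection and read the opening from T1-SPACE, a 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms. It also suppresses flowing blood, helping gadolinium in tissue stand apart. The benefit hasn't appeared consistently across labs, so add a post-contrast MPRAGE to early sessions, in alternating order. For each sequence, divide the target-minus-mirror difference by the noise standard deviation, and compare them before letting a blank scan justify more pressure.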